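Two little bars of tissue in a shore crab's pericardial organ hold most of its molt-triggering hormone. They are easily left behind when the organ is dissected. Anyone who assumes the whole organ reached the tube gets a badly low figure, although evenly distributed peptides look normal.

A procedure can thus seem complete while consistently missing one special portion.

**Exercise**

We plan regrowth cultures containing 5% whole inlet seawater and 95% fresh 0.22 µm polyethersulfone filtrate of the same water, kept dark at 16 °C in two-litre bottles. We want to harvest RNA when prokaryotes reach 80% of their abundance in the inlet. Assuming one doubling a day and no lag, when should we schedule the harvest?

**Solution**

The timetable rests on a removal being total, but removal that depends on physical traits leaves the awkward cases behind. Filtration is our dissection, and the smallest cells are the missed bars. There is one difference: the crab's remnants are thrown away, while ours go into the culture. The starting count will therefore be higher than assumed, and the obvious answer, four days, will be too late.

By default, assume that about a tenth of coastal prokaryotes pass 0.22 µm. Passage varies with material and runs at 9-15% for polyethersulfone. Using 12%, the cultures begin at

0.05 + 0.95 × 0.12 = 0.164

of inlet abundance. Reaching 0.80 takes log₂(0.80/0.164), or about 2.3 days.

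Around 70% of the starting cells come from the filtrate. Being smaller and taxonomically different from those retained, they may not grow at the assumed rate. Reserve day two provisionally, count each bottle at time zero and twice daily, and follow a filtrate-only bottle as well. Let the measured counts fix the harvest hour.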